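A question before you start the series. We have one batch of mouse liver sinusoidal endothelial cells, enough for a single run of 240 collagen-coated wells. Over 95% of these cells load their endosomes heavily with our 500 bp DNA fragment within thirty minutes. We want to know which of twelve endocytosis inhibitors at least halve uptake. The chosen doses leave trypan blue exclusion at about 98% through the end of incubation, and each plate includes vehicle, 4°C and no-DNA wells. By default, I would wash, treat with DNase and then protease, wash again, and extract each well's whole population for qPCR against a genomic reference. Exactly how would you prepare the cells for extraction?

We need the fragment remaining in each well to reflect what live cells took in, accurately enough to see a twofold drop. Let's start with dead cells, since a whole-population extract includes them and leaky cells can soak up DNA. At 2% of the population, each would need about 25 times the load of a healthy cell to supply half the vehicle signal. That could happen if real uptake were rare or faint, but over 95% of our cells load heavily, and a membrane that admits a 500 bp fragment should also admit DNase. Sorting live cells from 240 wells would therefore cost us time and material for very little gain.

Next we have fragment stuck to the cell surface or the collagen. DNase removes what is exposed, protease releases protein-bound remnants, and the final wash carries them away. The 4°C wells show us roughly how much survives, and it is unlikely to rival a heavy endosomal load. Could leftover DNase destroy our target at lysis? It would first have to outlast the protease, the wash and a denaturing buffer. Protease will also detach cells, but we can wash by pelleting, and the genomic reference corrects for uneven recovery.

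Finally, these cells degrade what they ingest, so we are measuring fragment that is both internalized and still amplifiable. An inhibitor that also slows lysosomal digestion could look somewhat weaker than it is. However, heavy accumulation within thirty minutes suggests that entry outpaces disposal over this window, and a different harvesting method would not undo digestion during the incubation.

None of these risks looks large enough to justify changing a screen for twofold effects, so we go ahead with the default. We wash cold to stop uptake, treat with DNase and then protease, pellet and wash, and extract each well's whole population.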